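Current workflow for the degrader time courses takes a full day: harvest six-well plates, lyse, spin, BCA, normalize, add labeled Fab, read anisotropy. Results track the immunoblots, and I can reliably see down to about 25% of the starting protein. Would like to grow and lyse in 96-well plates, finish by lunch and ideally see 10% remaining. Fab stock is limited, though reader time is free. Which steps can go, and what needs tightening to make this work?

You can probably drop the transfers, spin, BCA and individual normalization by lysing directly in buffer containing the Fab. Finishing by lunch is realistic. Seeing 10% is harder, because you'll have fewer cells and need roughly 2.5 times better precision relative to your window.

1. Seed evenly, around 20,000 to 40,000 cells per well, and fill the edge wells with buffer. Stagger dosing so all time points finish together, starting long treatments the day before.

2. Wash once with PBS and remove it thoroughly, since medium adds fluorescence and leftover liquid dilutes the sample.

3. Add 30 to 40 µL of your nondenaturing lysis buffer as one master mix with Fab, EDTA-free protease inhibitors and a Benzonase-type nuclease with 5 mM MgCl2. Soluble DNA and RNA survive even a hard spin and can narrow the window, possibly by slowing the free probe's tumbling, especially with a long-lifetime dye. Shake for 15 minutes and spin the plate briefly to clear bubbles. Black half-area culture plates suit this volume.

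4. Titrate the Fab once, starting around 0.5 to 5 nM. Excess free Fab dilutes the anisotropy change, so use the least that stays well above background without being saturated by untreated lysate.

5. Use the free reader time. Increase the flashes, average several reads and confirm the signal has plateaued. Subtract Fab-free lysate blanks from both channels.

6. Define zero with knockout lysate, or excess unlabeled Fab as a second choice. Mix untreated and knockout lysates to give 0, 5, 10, 25, 50 and 100% standards at constant total protein, since the response may be curved.

7. Check cell number with a DNA stain on a sister plate, so toxicity doesn't pass for degradation.

Pilot this with four replicates against your existing method. Digestion may gain little in lysate this dilute, so compare the zero with and without nuclease. If it drops, increase the dose or time until it levels off, and confirm by immunoblot that the target survives. You want the 10% standard at least three standard deviations above zero. If debris causes scatter, spin the plate hard and move 20 µL to a low-volume 384-well plate, which also saves Fab if you add it after transfer. If the window is still too small, affinity or abundance is probably limiting, and I'd move to TR-FRET with a second antibody.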